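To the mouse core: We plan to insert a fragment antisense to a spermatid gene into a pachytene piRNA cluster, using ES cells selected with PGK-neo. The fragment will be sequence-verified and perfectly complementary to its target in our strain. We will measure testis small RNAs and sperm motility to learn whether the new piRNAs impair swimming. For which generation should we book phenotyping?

Poor target pairing would be most people's first concern, and your perfect match disposes of it. The date depends more on the fact that selection leaves a strong promoter within an RNA-producing locus. An added promoter may change how that locus's transcripts are made or where they go, without stopping small RNAs from accumulating.

In flies, a marker inside a cluster can hide an insert's effect despite measurable overexpression. The evidence is one construct, the mechanism is unresolved, and pachytene clusters are transcribed differently, so this is only a suspicion in mice. Nevertheless, normal motility in PGK-neo carriers could lead you to abandon a working insert.

Please book for after cassette removal, allowing roughly two extra generations. We would flank PGK-neo with loxP, cross carriers to a germline Cre deleter, breed Cre out, and confirm by PCR that the fragment remains without neo. Assay motility and small RNAs in wild-type, marked and excised males on one background, and interpret a null only from the excised group.

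Where inserted RNAs also have a native source, raising its output provides corroboration, so tell us if yours do. As with Kipferl loss in flies, any mutant used for that purpose counts only after replicated sequencing confirms the rise in testes of the assayed genotype.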